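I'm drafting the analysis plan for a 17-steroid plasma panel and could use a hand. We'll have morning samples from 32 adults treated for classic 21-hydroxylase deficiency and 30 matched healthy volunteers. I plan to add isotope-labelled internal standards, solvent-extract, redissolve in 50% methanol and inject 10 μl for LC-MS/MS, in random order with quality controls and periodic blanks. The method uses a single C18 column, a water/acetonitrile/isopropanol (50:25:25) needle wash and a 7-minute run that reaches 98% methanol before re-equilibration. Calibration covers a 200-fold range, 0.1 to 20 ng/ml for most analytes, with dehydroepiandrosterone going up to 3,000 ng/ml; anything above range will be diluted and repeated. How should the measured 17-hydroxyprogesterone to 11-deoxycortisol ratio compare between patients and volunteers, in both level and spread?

It helps to follow the two molecules from the adrenal onward. In your patients, 17-hydroxyprogesterone accumulates behind the blocked enzyme, and little becomes 11-deoxycortisol. How much accumulates depends on the morning ACTH drive and the last glucocorticoid dose, so it can range from near normal to over 100 ng/ml. Once drawn, both steroids are stable through ordinary handling, and their labelled standards follow them through extraction.

At the injector, some 17-hydroxyprogesterone could linger and join the next sample. Roughly 0.5% carryover from a 100 ng/ml patient would double a volunteer's 0.5 ng/ml. With your organic needle wash and 98% methanol finish, I'd expect well under 0.1%, which would shift an occasional volunteer slightly and leave the comparison intact. A blank after a very high sample will check this.

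On the column, 11-deoxycortisol travels with its isomer 21-deoxycortisol, which is raised in these patients. Co-elution would inflate the denominator and shrink their ratios, but C18 with a methanol gradient normally separates the pair, and standards will confirm it.

At the detector, some patients' 11-deoxycortisol will fall below 0.1 ng/ml. That limits how exactly you can state their ratios, but seldom obscures the direction: 10 ng/ml over less than 0.1 is still above 100.

Expect the patients' ratio to be much higher and much more widely spread, even on a log scale. As rough estimates, volunteers should cluster around 1–5, somewhat higher in the luteal phase, while patients should typically lie in the tens to hundreds, spanning about two orders of magnitude. A few strongly suppressed patients may overlap the volunteers. Analyse log ratios allowing unequal variances, take 11-deoxycortisol from the undiluted run, treat ratios with an unquantifiable denominator as lower bounds, and record dose timing.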